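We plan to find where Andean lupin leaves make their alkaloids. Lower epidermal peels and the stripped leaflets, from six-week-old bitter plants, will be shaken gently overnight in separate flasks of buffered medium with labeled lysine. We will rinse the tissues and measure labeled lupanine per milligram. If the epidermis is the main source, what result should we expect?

Any prediction depends on a detached layer behaving overnight as it does on the plant. Removal wounds a tissue and replaces its surroundings, so what it contains next morning may say little about its usual output.

You might therefore see little labeled lupanine in the peels even if you are right. Narrow-leafed lupin epidermis, a major producer, is almost emptied of alkaloids by six hours in medium. I can't say that your species does likewise, but if so, the stripped leaflets could win by default. Test this by measuring unlabeled lupanine in fresh and incubated peels. The reason for the loss is unknown, so don't count on finding the missing product in the flask.

For a result you can interpret, let whole detached leaves take up the label through their petioles, trying 5 mM in water first. Peel and freeze at harvest, using three or more leaves at 0, 6, 10, 18 and 24 hours. An epidermal source should then tend to pull ahead in both labeled lupanine and percent labeling. Make sure that extra labeled lysine doesn't account for this, and use mass spectrometry imaging at 6 and 10 hours to see where new product first appears.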